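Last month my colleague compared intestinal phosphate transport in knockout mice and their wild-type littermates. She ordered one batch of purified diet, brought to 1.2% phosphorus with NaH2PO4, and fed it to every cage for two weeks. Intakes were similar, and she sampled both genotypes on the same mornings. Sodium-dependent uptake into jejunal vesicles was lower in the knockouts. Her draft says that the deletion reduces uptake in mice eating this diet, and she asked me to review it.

Her reading is sound. Dihydrogen phosphate confounds comparisons in which one group receives more of it, because it adds acid along with phosphate, and a sodium control misses that. Those diets need their pH matched with blended monobasic and dibasic salts. Whether acidity alters intestinal adaptation remains unsettled, with mixed results between laboratories, so anyone varying phosphate should test both formulations.

Her mice, however, all ate the same batch in similar amounts, so dietary acid did not differ between genotypes. She should compare the groups as planned, counting each mouse once, and name the salt in her methods.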